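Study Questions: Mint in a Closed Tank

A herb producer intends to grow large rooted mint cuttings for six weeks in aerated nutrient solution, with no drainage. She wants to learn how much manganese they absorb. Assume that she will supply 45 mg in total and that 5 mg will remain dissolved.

1. Why might the usual subtraction, giving 40 mg, mislead? It counts every loss as uptake. In closed, aerated deep-water lettuce, about half the supplied manganese is in neither plants nor solution. Should mint behave similarly, 40 mg would be roughly double.

2. Can she halve it? No. Missing shares range from none to over half across systems, so 40 mg is simply an upper limit.

3. What should she report? She should sum dry mass times manganese concentration over all plant parts, subtract the cuttings' initial content, and report that gain.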